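Briefly removing calcium is meant to reveal whether a channel releases ATP. It works for CALHM1, but macrophages rich in the related CALHM6 give no detectable release through it, probably because that channel waits inside the cell until activation.

Cas13 guide RNAs are meant to direct their protein to chosen messages. Made from the U6 promoter, they mostly stay in the nucleus, so good sequences perform badly against cytoplasmic targets. Either assay can report weak function when the real shortage is of molecules in the right place.

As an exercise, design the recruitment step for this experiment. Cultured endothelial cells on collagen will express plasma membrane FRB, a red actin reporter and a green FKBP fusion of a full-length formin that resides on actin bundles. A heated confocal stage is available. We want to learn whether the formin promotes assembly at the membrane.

The solution starts from the gap between where the protein resides and where it is assayed, since only the fraction that crosses that gap counts. Actin bundles could withhold the formin much as the nucleus withholds guides, though by different means, giving a false negative. That apparently happens to full-length DAAM1, which rapamycin alone barely shifts.

A good answer tests this suspicion with free FKBP in a third colour. If rapamycin recruits that but not the fusion, loosen the formin by reversibly depolymerizing actin. Begin with DAAM1's recipe of 1 µM rapamycin and 500 nM latrunculin A for 15–20 minutes. When actin foci and membrane recruitment are both visible, rinse three times with warm medium containing 1 µM rapamycin, and immediately record actin growing back.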